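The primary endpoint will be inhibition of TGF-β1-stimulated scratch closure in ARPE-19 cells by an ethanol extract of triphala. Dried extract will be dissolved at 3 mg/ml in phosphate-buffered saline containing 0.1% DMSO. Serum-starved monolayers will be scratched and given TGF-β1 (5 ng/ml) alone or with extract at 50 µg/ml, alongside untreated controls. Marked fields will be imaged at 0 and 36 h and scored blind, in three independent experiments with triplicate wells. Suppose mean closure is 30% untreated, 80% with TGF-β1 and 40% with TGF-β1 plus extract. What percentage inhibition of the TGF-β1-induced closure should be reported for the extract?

The endpoint concerns the closure induced by TGF-β1, so the untreated baseline must first be subtracted. TGF-β1 raises closure from 30% to 80%, an increase of 50 percentage points. With extract present, the increase is only 10 points, so 40 of the 50 points have been removed.

One possible concern is that DMSO accompanies the extract but is absent from the comparison wells. Diluting the 3 mg/ml stock to 50 µg/ml is a 60-fold dilution, however, which leaves about 0.0017% DMSO. That is 60 times below the 0.1% routinely tolerated in cell assays, and cannot credibly explain a 40-point fall. The accompanying saline, under 2% of the volume, is also negligible.

A second consideration is what closure represents. Over 36 hours it can reflect proliferation and survival as well as migration, although serum starvation limits proliferation. Without an extract-only group, slower basal closure also cannot be separated from specific interference with TGF-β1. These points limit claims about mechanism, but do not alter the calculation of the stated endpoint.

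The figure to report is 80% inhibition of TGF-β1-induced closure, calculated as 100 × (80 − 40)/(80 − 30), alongside the three group means. The alternative figure of 50% describes the reduction in total closure, including the baseline, and so answers a different question.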